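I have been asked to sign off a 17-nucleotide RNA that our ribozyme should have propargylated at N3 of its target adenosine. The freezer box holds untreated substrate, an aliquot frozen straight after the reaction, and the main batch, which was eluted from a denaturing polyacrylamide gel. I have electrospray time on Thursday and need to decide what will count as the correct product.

My first instinct is to add 38.02 Da, but that only suits the fresh reaction. An alkyl group on N3 makes C2 vulnerable to water, which opens the ring to a formamide at +56.03. I cannot stop there either, because the formyl group is lost during gel purification. My target for the main batch is therefore the aminoimidazole at +28.03.

I will run all three tubes and look for a 10 Da fall between crude and purified material. Since the rate is unknown and the pathway is inferred, I will search the stored aliquot for every form. With methyl or allyl I would allow for a mixture even after the gel, but propargyl appears to go all the way.

The alkyne should survive, which I will check by copper-catalysed clicking to biotin azide and a gel shift. If I still need a nucleoside digest, I will extract positive ions at m/z 296.13 (deformylated), 324.13 (formamide) and 306.12 (intact). The 260 nm trace could mislead me, as the product seems faint there and can hide under guanosine.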